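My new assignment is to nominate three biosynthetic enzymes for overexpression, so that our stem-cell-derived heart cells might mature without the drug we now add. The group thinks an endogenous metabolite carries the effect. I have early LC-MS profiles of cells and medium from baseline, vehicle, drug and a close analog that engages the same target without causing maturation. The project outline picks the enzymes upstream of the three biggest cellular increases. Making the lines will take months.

Choosing an enzyme means betting on its product, so I need the right metabolite first. The biggest increases may occur with the analog too, making them poor bets. Meanwhile, a real signal could be leaving the cells, and I would misread its decline as a pathway shutting down.

I will drop medium ingredients and changes also seen with vehicle, then run ANOVA and Tukey's test on rises and falls alike. My first tier is whatever separates drug from both controls while the analog stays near vehicle. Remaining drug–analog differences form the second, and shared changes the third. For every candidate I will extract the raw medium trace by mass and retention time, with no threshold, because dilution can keep it out of the table. An extracellular rise moves it up, and an empty trace leaves it in place.

Before cloning, I will titrate the exact molecules onto cells and measure maturation and survival. The precedent for export is slim, so a falling hit needs a leakage check, tracing with each building block labeled, and measurement of its biosynthetic enzyme. I will nominate enzymes only for products that work when added.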